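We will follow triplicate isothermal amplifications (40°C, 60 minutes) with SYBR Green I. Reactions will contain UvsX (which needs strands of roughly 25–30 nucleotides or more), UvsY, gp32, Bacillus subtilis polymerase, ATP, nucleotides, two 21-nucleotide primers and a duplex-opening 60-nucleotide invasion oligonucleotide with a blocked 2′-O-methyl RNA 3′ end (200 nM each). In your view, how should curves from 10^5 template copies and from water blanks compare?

From the moment of mixing, the oligonucleotides lead different lives. The 60-nucleotide invasion strand is long enough for UvsY to load UvsX onto it in place of gp32, and it begins searching for homologous duplex. The 21-nucleotide primers are too short to form productive filaments, so they can bind only DNA that is already single-stranded.

In a template well, the invasion strand finds its target and opens it, allowing the short flanking regions to separate. The primers anneal and are extended by the strand-displacing polymerase. Each new duplex contains the invasion site and can be opened again, so product accumulates exponentially.

In a blank, the primers could meet each other or the invasion strand, during setup as well as at 40°C, and SYBR Green would report any resulting duplex. To give a rising curve, however, such a product must be copied repeatedly. A primer dimer lacks the invasion site, does not readily melt at this temperature, and cannot be invaded by the short primers, so it is essentially a dead end. The invasion strand could open DNA, but its blocked end cannot be extended, and its 2′-O-methyl stretch is a poor template for the polymerase. An artefact would have to acquire an invasion site and both primer sites despite these barriers, which is unlikely with sensibly designed sequences. The oligonucleotides themselves should contribute only a steady background.

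The wells with 10^5 copies should therefore show a lag followed by a steep sigmoidal rise and a plateau, with onset at roughly 15–30 minutes depending on the sequences and enzyme activity. The water blanks should stay at baseline throughout the 60 minutes, giving a clear separation.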